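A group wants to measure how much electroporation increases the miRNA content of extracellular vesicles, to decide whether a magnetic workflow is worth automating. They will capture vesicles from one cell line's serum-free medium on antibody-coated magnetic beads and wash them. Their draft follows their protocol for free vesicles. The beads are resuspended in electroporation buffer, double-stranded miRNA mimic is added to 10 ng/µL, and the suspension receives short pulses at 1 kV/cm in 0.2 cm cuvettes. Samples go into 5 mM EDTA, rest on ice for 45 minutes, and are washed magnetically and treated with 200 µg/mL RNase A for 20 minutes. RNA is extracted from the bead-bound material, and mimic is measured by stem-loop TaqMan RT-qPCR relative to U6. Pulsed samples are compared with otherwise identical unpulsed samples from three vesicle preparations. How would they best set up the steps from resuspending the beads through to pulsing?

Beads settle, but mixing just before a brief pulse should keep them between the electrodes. Their surface is a greater concern, because whatever sticks to it is extracted along with the vesicles. An unpulsed sample shares that background, but the comparison gives loaded plus stuck mimic divided by stuck mimic. If sticking is ten times loading, successful electroporation reads as 1.1-fold, and the group could abandon a working method. RNase A is an unreliable remedy for a duplex, so the sites are better filled with unrelated RNA first.

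The size of the problem cannot be calculated, but bead-based loading has been found experimentally to suffer badly from it, with extra washing or RNase helping little. The following values have the same origin, in one cell line and bead type, and may need adjusting.

They should resuspend the beads in half the electroporation buffer and incubate with 25 µg/mL poly(A) for five minutes at room temperature. Leaving the carrier in, they should add the rest of the buffer, then mimic to 10 ng/µL, mix, and pulse at 0, 1 and 3 kV/cm, the last being 600 V and likely to load best. An unblocked, unpulsed aliquot will reveal what blocking achieves. Only identically blocked samples should enter the ratio used to judge automation.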